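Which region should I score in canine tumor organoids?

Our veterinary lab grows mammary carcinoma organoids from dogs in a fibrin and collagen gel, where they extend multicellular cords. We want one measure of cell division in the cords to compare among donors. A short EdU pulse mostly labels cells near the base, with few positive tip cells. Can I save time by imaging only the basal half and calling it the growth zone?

Keep the tips in view until you know where mitosis happens. In some invading cords, cells finish DNA synthesis toward the base and trade places with those ahead during G2. Your crop could therefore discard the positions that divide most, and the loss could differ among donors.

On a pilot set, number cells from the tip and stain for EdU, cyclin B1, phospho-histone H3, and Ki-67. Call a cell G2 if it has cytoplasmic cyclin B1 and lacks phospho-histone H3. For each position, calculate G2 cells divided by EdU-positive cells, and mitotic cells divided by Ki-67-positive cells. Both ratios should be level if cells stay put and phase lengths are uniform. An increase toward the tip points to forward movement, even if some leaders are quiescent.

For your donor comparison, estimate division from the raw mitotic fraction along the whole cord. Evidence from other systems is mixed, and canine cords may behave differently. Test yours by filming some and counting divisions per cell-hour at each position, which also distinguishes frequent mitosis from slow mitosis.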